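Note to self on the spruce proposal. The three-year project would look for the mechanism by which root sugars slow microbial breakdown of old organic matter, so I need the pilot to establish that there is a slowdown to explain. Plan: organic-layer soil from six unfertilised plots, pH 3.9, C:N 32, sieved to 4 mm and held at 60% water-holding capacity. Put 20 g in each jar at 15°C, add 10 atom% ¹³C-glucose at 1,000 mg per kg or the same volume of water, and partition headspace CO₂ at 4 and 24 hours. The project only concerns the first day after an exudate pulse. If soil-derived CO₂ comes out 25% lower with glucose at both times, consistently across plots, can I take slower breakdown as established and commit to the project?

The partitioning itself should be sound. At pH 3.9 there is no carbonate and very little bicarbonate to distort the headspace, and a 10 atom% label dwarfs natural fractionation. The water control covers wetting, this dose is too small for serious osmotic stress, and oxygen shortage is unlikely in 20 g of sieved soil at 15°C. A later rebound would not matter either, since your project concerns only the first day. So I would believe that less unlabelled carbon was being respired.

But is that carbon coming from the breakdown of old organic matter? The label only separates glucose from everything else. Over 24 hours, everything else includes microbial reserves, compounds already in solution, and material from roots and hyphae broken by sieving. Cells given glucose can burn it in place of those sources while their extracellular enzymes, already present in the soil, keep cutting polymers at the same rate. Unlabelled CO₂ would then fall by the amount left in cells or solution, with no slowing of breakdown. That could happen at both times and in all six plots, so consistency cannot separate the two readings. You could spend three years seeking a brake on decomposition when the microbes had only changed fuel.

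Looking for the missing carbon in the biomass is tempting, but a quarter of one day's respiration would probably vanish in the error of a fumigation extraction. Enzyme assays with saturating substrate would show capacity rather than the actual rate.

What else does the soil's own organic matter release when it is broken down? Nitrogen is the useful candidate, because glucose supplies none. At a C:N of 32, microbes given sugar may well run short of it, so they could even attack organic matter harder while respiring less of its carbon. Reasoning shows only that this is possible. There is experimental evidence from forest soils, though it is limited, that glucose can lower native CO₂ while raising gross nitrogen mineralisation severalfold within a day.

Ammonium concentration alone could hide that, since growing cells take it up as it appears. Instead, give parallel glucose and water jars from all six plots about 3 mg N per kg as 99 atom% ¹⁵NH₄Cl, keeping the addition small so that it does little to relieve any shortage. Extract separate sets in 1 M KCl immediately and at 4 and 24 hours, then calculate gross production from the ammonium pool and the dilution of its label.

So no, do not commit on CO₂ alone. If both fluxes fall, you have good grounds for the project. If nitrogen release holds or rises, the slowdown is not established, although extra ammonium could partly reflect microbial turnover and would not prove faster breakdown.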